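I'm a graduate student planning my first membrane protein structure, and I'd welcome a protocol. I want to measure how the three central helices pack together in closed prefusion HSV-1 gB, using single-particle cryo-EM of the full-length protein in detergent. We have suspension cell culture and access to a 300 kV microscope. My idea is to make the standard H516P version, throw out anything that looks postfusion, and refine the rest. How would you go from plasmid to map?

Take H516P out before you do anything else. In full-length, detergent-solubilized gB, it traps an open, primed conformation. Those particles would pass your filter for postfusion shapes, and you'd end up measuring the wrong helix packing. N511P has the same effect. The likely reason is that this helix is straight in both closed and postfusion gB, so a proline penalizes both. Don't substitute H534F, either, as it also eliminates the closed state.

Fortunately, wild type is already about three-quarters or more closed. Here is how I'd proceed.

1. Clone wild-type residues 31–904 with a signal peptide and an N-terminal 3×FLAG tag. Leave the tethering helix around residues 90–105 alone, because disrupting its binding face yields nothing but postfusion particles.

2. Express the protein in Expi293F cells and extract it with 1% DDM/CHS at pH 8.0 for 2 hours at 4°C.

3. Purify it by FLAG affinity and size exclusion, keeping it cold and in detergent, and then freeze your grids.

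4. Collect enough images to allow for about a tenth of the particles being postfusion and another tenth open.

5. Remove junk and postfusion rods, then subclassify the prefusion-like particles in three dimensions. Refining them all together would mix the two prefusion states.

6. Compare each class with the closed and open wild-type models. Closed trimers have straight, tightly bundled helices beneath a sealed apex. Open ones show a cracked apex and a kink near residue 511. If your wild type comes out mostly open, go back over your extraction and processing.

7. Refine the closed particles and take your measurements from that model.

When an experiment needs a uniformly closed sample, add the S392C/A527C disulfide with no proline. It removes detectable open and postfusion particles, though it locally distorts the loop bearing residue 392. Your question is about native packing and you can sort particles computationally, so clone wild type.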